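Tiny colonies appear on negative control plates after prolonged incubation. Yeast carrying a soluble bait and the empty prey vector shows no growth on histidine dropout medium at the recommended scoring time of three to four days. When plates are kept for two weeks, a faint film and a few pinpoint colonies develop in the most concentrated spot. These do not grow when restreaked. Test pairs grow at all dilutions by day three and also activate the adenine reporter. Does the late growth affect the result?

No, the result stands. The negative control is clean at the recommended scoring time, while the test pairs grow at every dilution and also activate the more stringent adenine reporter.

A faint film and pinpoint colonies after two weeks are ordinary background. The HIS3 reporter is slightly leaky, and cells in a dense spot can manage a few divisions on stored histidine and nutrients released by dying neighbours. Their failure to grow on restreaking shows that they are not stable reporter-positive cells, and gives no reason to suspect meaningful autoactivation by the bait.

Score and photograph the plates at three to four days, with controls and test pairs on the same plate, and disregard later growth. Keep the matching image from medium that selects only for the plasmids, to show that similar numbers of viable cells were spotted. There is no need to repeat the experiment or change the bait because of this.

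If you later need longer incubations to detect weak interactions, wash the cells in water and start the dilution series at an OD600 of about 0.1 to 0.2. Should background still interfere, try 1 to 5 mM 3-AT and use the lowest concentration that keeps the empty prey control clean. For the present pairs, you can go straight on to confirmation by an independent method.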